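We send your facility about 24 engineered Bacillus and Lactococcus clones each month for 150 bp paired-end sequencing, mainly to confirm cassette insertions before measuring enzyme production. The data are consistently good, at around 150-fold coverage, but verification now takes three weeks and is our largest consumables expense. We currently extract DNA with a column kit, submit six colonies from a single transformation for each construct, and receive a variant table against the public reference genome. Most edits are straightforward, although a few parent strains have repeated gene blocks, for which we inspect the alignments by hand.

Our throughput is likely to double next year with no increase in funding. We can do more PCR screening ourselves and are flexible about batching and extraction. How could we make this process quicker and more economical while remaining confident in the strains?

The biggest saving is to screen by PCR and sequence just one or two clones per construct instead of six. At two each, you could double your constructs and still submit only 16 samples a month.

- Check both insertion junctions and run a PCR across the locus, using primers outside the homology arms. Confirm loss of the parental band and vector backbone, then freeze the spare positives.
- Aim for 40 to 50-fold coverage, which is ample for purified clones. Library preparation usually dominates the cost, so expect a smaller saving here.
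- Submit on a fixed schedule matched to shared runs, and start enzyme assays while you wait.
- Keep the column kit with lysozyme pretreatment, since changing it saves little at this volume.
- Sequence each parent once and have variants called against it, with the intended cassette included, so inherited differences disappear from your tables.

For parents with repeated blocks, use long reads for both the reference and any edits in or near the repeats. Short reads often cannot establish which copy carries the cassette. Nanopore sequencing is also worth pricing for everything, as it often takes only days. Trial it on a few previously verified clones first.

Where possible, take your two clones from independent transformations. Matching enzyme yields then provide good evidence against a chance secondary mutation.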